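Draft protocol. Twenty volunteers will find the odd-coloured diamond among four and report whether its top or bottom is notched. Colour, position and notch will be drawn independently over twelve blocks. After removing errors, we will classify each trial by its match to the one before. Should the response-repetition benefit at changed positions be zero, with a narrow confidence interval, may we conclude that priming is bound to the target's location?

Comments. The conclusion covers all of a volunteer's recent history, while the classification covers one step of it. A narrow interval makes an estimate trustworthy at the delay measured, but leaves other delays open.

That gap matters here. Response priming can appear wholly local at lag one, although responses from two or more trials back give some benefit at other positions. Support for this is limited and nobody knows why it happens, but your draft would miss it and overstate the binding. Please test specificity across lags, with partial transfer as an explicit candidate:

1. Before removing errors, code response and colour matches at lags one to eight as +0.5 or −0.5. Record target distances, and whether the current location then held a target, a distractor or nothing.
2. Fit all lags in one mixed regression, including response-by-position interactions and letting effects vary by volunteer.
3. Test the changed-position benefit at lag one, its average over lags two to five, and their difference. Claim strict specificity only if both estimates exclude a meaningful benefit.
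4. Compare complete, absent and distance-graded transfer by AIC, then check the winner against held-out blocks and the observed lag profile.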